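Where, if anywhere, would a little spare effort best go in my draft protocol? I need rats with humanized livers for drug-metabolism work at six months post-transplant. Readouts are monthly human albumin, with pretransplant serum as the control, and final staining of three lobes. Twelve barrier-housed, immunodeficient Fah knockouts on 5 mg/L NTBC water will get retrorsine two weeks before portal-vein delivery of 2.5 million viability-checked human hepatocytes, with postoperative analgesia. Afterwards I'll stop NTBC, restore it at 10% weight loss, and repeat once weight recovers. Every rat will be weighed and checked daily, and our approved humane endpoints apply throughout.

Six months of repopulation requires the rats to survive repeated rounds of liver injury. Viability testing covers the starting cells, immunodeficiency and barrier housing reduce rejection and infection, and albumin with staining of three lobes should expose a poor or patchy graft. All of that could be in order while the cohort is lost during the first NTBC withdrawal.

How might that happen? Fah-deficient rats can develop severe liver injury quickly once protection ends. These animals will also have had retrorsine, which blocks their own hepatocytes from dividing, followed by portal surgery. The 2.5 million human cells amount to around a percent or less of the liver's hepatocytes, and only some will engraft. They will need weeks to expand before they can support a failing liver.

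Would daily weighing catch the trouble in time? Weight is an indirect signal that can lag behind acute injury, and growth or ascites can mask a decline. By 10% loss, restoring NTBC may stop further toxin production without rescuing a liver that cannot regenerate. Humane endpoints limit suffering, but a rat removed at an endpoint is still lost to the six-month experiment. This is a risk rather than a certainty, though all twelve would face it together, before the first albumin result.

Simply leaving NTBC on would remove much of the selection that the human cells need. What is missing is a schedule known to give tolerable injury after retrorsine.

Put the spare effort into a small, approved pilot of the withdrawal before transplanting the twelve. Take three or four retrorsine-treated knockouts through two cycles, measuring ALT and bilirubin every two or three days alongside weight, and rescuing early if these climb steeply. If weight gives timely warning and the rats recover on NTBC, keep your rule. If injury runs ahead of weight or recovery is poor, use a stepped dose reduction with short, fixed withdrawals that end before the deterioration seen in the pilot.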